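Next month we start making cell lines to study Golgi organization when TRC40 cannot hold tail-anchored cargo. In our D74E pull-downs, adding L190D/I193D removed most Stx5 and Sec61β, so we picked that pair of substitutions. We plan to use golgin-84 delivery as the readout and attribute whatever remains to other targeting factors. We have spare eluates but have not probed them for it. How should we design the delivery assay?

Probe those eluates for golgin-84 and test D74E/L190K/I193K before making any lines. Losing Stx5 and Sec61β does not show that the groove is empty. Golgin-84 has a central transmembrane histidine, and the aspartate mutant retains it, so you could credit other factors with delivery that still involves TRC40. Screen every proposed readout for that residue. Compare cargo per unit bait across all three traps, and choose substitutions that demonstrably lose your cargo. Expect lysines to weaken golgin-84 binding, but verify each protein separately, since CASP persists with both charges and the mechanism remains unsettled.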